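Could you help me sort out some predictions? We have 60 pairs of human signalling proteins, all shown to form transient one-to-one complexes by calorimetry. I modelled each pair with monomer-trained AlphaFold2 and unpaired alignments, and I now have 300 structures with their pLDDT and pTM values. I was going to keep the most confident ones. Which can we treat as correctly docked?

Sort them by interface energy after constrained relaxation. Wrong models usually have well-folded chains that often barely touch, which is probably why energy exposes them better than pTM or even interface pLDDT does.

1. Run Rosetta FastRelax on every model so that clashes cannot dominate. Constrain backbone and side chains to their starting coordinates, with ramping off. Include input side chains, -ex1 and -ex2, hydrogen optimisation and His/Asn/Gln flips.
2. Run InterfaceAnalyzer with REF15 and put the most negative cross-interface energies first. Roughly −16 Rosetta units or lower is probably correct.
3. Take pTM above 0.8, or mean pLDDT above 84 within 4 Å of the partner, as support. Keep good-energy models even if their confidence is middling.

Results differ between labs, so try this on similar solved complexes first. Refit the cutoff there, and confirm that energy beats interface area once contact-free models are removed. This plan sorts your pooled collection, but which score best ranks one pair's five models remains unsettled.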